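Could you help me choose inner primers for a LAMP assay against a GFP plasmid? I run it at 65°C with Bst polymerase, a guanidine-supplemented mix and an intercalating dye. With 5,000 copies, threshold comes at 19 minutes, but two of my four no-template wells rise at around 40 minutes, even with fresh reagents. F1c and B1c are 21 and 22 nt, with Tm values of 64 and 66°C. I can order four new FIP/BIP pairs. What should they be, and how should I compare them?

Use all four to shorten F1c and B1c together, down into the 12-17 nt range. Variants that stay near Tm 65°C can miss the fastest or cleanest assay. These stems fold intramolecularly, so they probably hold better than their calculated Tm implies, and shorter primers may also misfold and interact less.

1. Leave F2, B2, F3, B3 and the loop primers unchanged, so that any difference comes from the stems.

2. Delete bases from the 5′ ends of both F1c and B1c. Shortening just one may leave more background, though evidence on that point is slight.

3. Work out each stem's nearest-neighbor Tm without the rest of its primer. AT-rich stems need extra bases, and calculators disagree by several degrees.

4. Aim your pairs at about 17 nt and 57°C, 15-16 nt and 52°C, 14 nt and 47°C, and 12 nt and 40°C. Most of your effort belongs above 45°C, but some sets only come clean near or just below 40°C. Expect slower reactions if you go down to about 10 nt.

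5. Check each complete FIP and BIP strictly for dimers, since these are your longest and most concentrated primers.

6. Run replicate plasmid positives and no-template wells for 90 minutes. Include every pair, because neither speed nor background follows length smoothly.

7. Grade each pair by its worst no-template well. From best to worst, the grades are minimal signal, weak endpoint signal, amplification after 45 minutes and amplification before 45 minutes.

8. Pick the fastest pair within the cleanest grade. It may be a couple of bases shorter than the fastest overall. If nothing is clean, move to another part of GFP.

9. Confirm the choice with about 20 negatives and a dilution series in your actual sample matrix.

Treat these lengths as starting points with a narrow evidence base. Another enzyme or temperature could shift the optimum, and only your dilution series will tell you whether the detection limit has changed.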